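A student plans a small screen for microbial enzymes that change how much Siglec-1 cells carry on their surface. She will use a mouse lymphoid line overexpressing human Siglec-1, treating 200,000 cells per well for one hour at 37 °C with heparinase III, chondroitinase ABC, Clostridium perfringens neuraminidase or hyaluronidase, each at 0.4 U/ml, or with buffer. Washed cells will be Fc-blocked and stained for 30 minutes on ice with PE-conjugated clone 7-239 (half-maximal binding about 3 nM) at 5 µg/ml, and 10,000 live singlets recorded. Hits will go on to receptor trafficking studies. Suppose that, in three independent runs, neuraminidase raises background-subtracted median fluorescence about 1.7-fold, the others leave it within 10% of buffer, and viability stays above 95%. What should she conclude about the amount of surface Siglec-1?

We have a reproducible rise in bound antibody, so let's see what else could produce it besides more protein. Dying cells are an unlikely source, since viability is high and we gate on live singlets. The warm incubation and washes are shared with buffer and three inactive treatments, so we can let handling go too. Nonspecific binding would have to grow enormously to rival an overexpressed target on Fc-blocked cells.

That leaves us relying on the antibody seeing each receptor equally well before and after treatment. Siglec-1 binds sialic acid, which is exactly what neuraminidase removes, and 7-239 blocks ligand binding. Neighbouring sialylated molecules could therefore compete with it or obstruct its bulky PE conjugate. Stripping them could brighten the cells without adding a single receptor, and would do so in every repeat.

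Does antibody excess rescue us? Taking 150 kDa for IgG, 5 µg/ml is about 33 nM, which suggests roughly 92% occupancy and little room for a 1.7-fold gain. But that assumes the 3 nM value applies to all the receptors on these untreated cells, within 30 minutes on ice. A masked population could be missing from a titration altogether, so the calculation cannot exclude it. Equally, losing sialic acid could really alter receptor retention, and an hour at 37 °C is long enough for that.

We can separate these explanations by stopping traffic. We would lightly fix cells before giving neuraminidase or buffer, and compare them with cells treated alive and fixed afterwards, using lectin staining to confirm similar desialylation. A similar rise in the prefixed cells would point to better detection, while a rise confined to cells treated alive would support a real increase.

For now, she can confidently conclude that neuraminidase increases 7-239 staining, but whether the amount of surface Siglec-1 changes is unresolved. Unmasking is a serious enough risk that we should run the fixation comparison before starting trafficking studies.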